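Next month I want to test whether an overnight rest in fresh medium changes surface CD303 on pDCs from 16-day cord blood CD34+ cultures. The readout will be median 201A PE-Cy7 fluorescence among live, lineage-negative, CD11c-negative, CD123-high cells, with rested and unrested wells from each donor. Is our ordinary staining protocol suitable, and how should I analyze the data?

Draw the CD123-high gate consistently across paired samples, then take its median CD303 fluorescence. Nonspecific CD303 staining misleads people in these cultures when CD123-intermediate cells enter the analysis without thorough blocking. You are measuring only the high population, where the signal is genuine and survives blocking, so you need no extra blocker comparison.

Hold antibody concentration, cell number and cytometer settings constant, and calculate a rested-to-unrested ratio for each donor. Use your ordinary protocol and interpret a consistent shift as a change in surface CD303.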